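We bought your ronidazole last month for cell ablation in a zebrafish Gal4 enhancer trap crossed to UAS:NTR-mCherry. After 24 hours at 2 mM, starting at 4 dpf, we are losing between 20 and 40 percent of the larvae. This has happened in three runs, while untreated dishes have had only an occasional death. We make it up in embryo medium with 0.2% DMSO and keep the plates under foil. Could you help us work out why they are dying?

The likeliest cause is that your enhancer trap also expresses nitroreductase in a tissue the larvae need. These lines often have additional expression in heart, muscle, gut or brain, and variable UAS silencing could explain why only some die. Exposure to 2 mM ronidazole for 24 hours is usually tolerated, and your DMSO level and foil are appropriate, but untreated dishes alone cannot separate ablation from drug toxicity.

The quickest test is to sort siblings into mCherry-positive and negative groups and give each either ronidazole or 0.2% DMSO alone, with about 30 larvae per group. Include treated wild types if possible, since apparently negative fish can express weakly.

- If only treated positives die, the ablation is responsible. Image whole larvae at a long exposure beforehand and house them singly to see which expression patterns predict death. Try 0.5, 1 and 2 mM for 12 or 24 hours, and use the mildest treatment that clears your target. Check again a day after washout, because cell loss continues.
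- If treated negatives and wild types die too, suspect the concentration or sensitivity of your strain. A 2 mM solution is 0.40 mg/mL, or 20 mg in 50 mL. Make it fresh, dissolve it completely, check that the pH matches your medium, and run the same dose series.
- If vehicle groups also die, or deaths cluster in particular wells, suspect the conditions. Allow about 1 mL per larva, keep them at 28°C, remove dead larvae promptly and try fresh DMSO.

After treatment, rinse three times and move the larvae into a clean dish. If every effective dose kills positives, the target cells may themselves be essential, or you may need a more restricted driver or laser ablation.

If wild types die in a correctly prepared solution while vehicle controls stay healthy, please stop using that bottle and send us the lot number and survival counts so we can investigate. Comparing another lot side by side would show whether the material is responsible.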